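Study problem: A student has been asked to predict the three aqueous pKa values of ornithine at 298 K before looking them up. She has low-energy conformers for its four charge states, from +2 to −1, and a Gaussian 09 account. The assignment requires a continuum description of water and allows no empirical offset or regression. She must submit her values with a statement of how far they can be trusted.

Most people would first try the default solvent model, IEF-PCM, perhaps with UAKS radii.

**Question 1. Why should she choose differently?**

That combination can overpredict pKa by roughly two units. Part of the electron cloud lies beyond the cavity, particularly for zwitterionic and anionic states, and the answer depends on how the model accounts for it. D-PCM with explicit escaped-charge compensation typically cuts the error by between half a unit and one unit, apparently by reducing the upward bias. Uncompensated D-PCM offers no such advantage.

**Question 2. How does she get from conformers to three numbers?**

She optimizes the lowest conformer of each state with IEF-PCM/6-31+G* and calculates thermal corrections at that level. Her single points use `M062X/6-311++G** SCRF=(DPCM,Solvent=Water,G03Defaults,Read)`, with the PCM options `Radii=UAKS`, `Alpha=1.2`, `Surface=SES` and, crucially, `ICOMP=4`. She verifies that the output reports compensation as well as cavitation, dispersion and repulsion.

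Water and hydronium go through the identical procedure so that errors can cancel. She alters neither cavity nor basis, because results are very sensitive to the cavity and bigger bases tend to raise the predictions.

For each successive deprotonation, she combines single-point and thermal terms into ΔG for HA + H2O → A⁻ + H3O⁺, where HA is the more protonated state. With ΔG in kcal/mol and all species at 1 M, pKa = ΔG/1.364 − 1.74.

**Question 3. How should she judge reliability?**

She first computes 2 H2O → H3O⁺ + OH⁻ and applies pKw = ΔG/1.364 − 3.48. A correct setup gives around 15–16, although the real value is 14. She then tabulates signed errors by group for known compounds such as lysine and alanine, to tell bias from scatter. Reasonable uncertainties are about one unit for the carboxyl, two for the backbone amine and three for the side chain. These may be optimistic, since the settings were picked using the same amino acids on which they were judged.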